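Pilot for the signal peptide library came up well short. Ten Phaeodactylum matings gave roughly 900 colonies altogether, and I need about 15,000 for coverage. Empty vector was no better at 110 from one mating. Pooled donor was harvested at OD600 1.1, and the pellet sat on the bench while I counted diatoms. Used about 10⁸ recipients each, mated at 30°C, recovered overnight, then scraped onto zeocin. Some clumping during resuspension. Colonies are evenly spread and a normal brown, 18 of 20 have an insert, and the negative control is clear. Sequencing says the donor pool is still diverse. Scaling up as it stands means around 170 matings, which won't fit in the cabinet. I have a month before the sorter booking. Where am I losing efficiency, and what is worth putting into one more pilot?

My best bets are the short recovery and the condition of the donor. Empty vector was equally poor and the pool is diverse, so the loss is in the shared procedure. I'm getting about one colony per million recipients, and a tenfold gain is plausible.

Recovery comes first, since the usual protocol allows two days for resistance to develop before selection. Next, OD600 1.1 is slightly late, and the waiting pellet may have lost activity. I'll count the diatoms first, harvest 50 mL of donor at about 0.8, resuspend gently in 500 µL SOC and use 200 µL per mating immediately. Poor contact is third, so I'll disperse clumps before mixing and use well-dried half-strength L1 plates with 5% LB, with mating held at 90 minutes in darkness at 30°C.

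Recipients should come from four-day lawns on that same agar, since growth with 5% LB can roughly double both the harvest and the colonies per recipient. A few resident bacteria are no reason to omit it, though I'll check microscopically for overgrowth.

One pilot of twelve matings will separate the main suspects: old versus improved donor handling, each with overnight versus 48-hour recovery, in triplicate from one recipient batch. The LB gain may vary between cultures, so I'll add three using equal numbers of cells grown without it, with improved donor and 48-hour recovery. I'll plate a tenth of each separately and spread the remainder over three or four plates. A disproportionately high count on the light plate would mean crowding during selection is also costing colonies. Longer recovery allows division, so a mere doubling from the extra day could be siblings rather than extra coverage.

With 90% carrying inserts, I need about 17,000 colonies. At 850 per mating that is twenty matings, and at 400 it is just over forty, manageable across several sessions if the selection plates can go on another lit shelf.

Time is the tighter limit. Colonies take 10 to 14 days, so the pilot must start now, with an early count under the dissecting microscope and production lawns ready by day 12. If plain lawns are already waiting, I'll pilot with those and add LB for production. I'll keep the pilot colonies and the existing 900 for the pool. If yields stay below about 300, I'll sort a smaller library on the booked date and cover the rest in a second session.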